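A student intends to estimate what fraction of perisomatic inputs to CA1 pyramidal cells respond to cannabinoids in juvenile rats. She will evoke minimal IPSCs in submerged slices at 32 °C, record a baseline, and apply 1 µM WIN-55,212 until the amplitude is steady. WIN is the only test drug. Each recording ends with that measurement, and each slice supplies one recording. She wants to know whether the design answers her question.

**1. When does it matter how long WIN is applied and whether its effect reverses?**

It matters when the same input must be tested again afterwards. In juvenile rat CA1 at 32 °C and 10–12 ml/min, one can give 1 µM for only 2 minutes, wait roughly 5 minutes for the IPSC to regain its baseline, and then apply a second drug to an identified input.

**2. Does this student need to do that?**

No. Her recording ends in WIN and the slice is then discarded, so no later measurement depends on recovery. Continuous application suits her purpose, and a steady response gives her more sweeps to average than a passing dip would. She needs neither a washout nor a test of reversibility.

**3. How should she obtain her answer?**

She should average the sweeps, including failures, over equal windows at baseline and in steady WIN, and calculate suppression as 1 − (WIN mean / baseline mean). She should count an input as sensitive when its fall clearly exceeds baseline fluctuation, and report that count divided by the number of inputs tested.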